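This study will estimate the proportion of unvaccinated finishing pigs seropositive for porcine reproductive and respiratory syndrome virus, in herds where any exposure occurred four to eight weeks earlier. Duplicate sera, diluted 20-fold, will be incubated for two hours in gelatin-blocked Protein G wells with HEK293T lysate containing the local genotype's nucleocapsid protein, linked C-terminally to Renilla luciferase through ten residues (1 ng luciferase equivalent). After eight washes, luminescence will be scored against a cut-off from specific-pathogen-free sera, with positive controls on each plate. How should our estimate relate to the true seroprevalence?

Your timing and antigen suit the question. Antibodies to nucleocapsid appear within about two weeks of infection and are normally strong at four to eight weeks. Maternal antibody should have gone by finishing age, and using the local genotype limits antigenic mismatch.

I did consider whether luciferase could mask epitopes or misfold the nucleocapsid, which is small and has conformational epitopes, some depending on its C-terminal end. To lower your estimate appreciably, though, the fusion would have to remove nearly all recognition in a sizeable share of pigs. Their response is polyclonal and covers several regions, and a ten-residue linker with expression in mammalian cells gives the protein a good chance of folding. Losing an epitope would more likely reduce signal than turn a positive pig negative. A wholesale failure would show in your positive controls, provided they are sera from infected pigs.

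The other question is capture capacity. Protein G binds pig IgG well, but serum diluted 20-fold will saturate the wells, so perhaps only around one percent of the IgG, and of the antibody-bound antigen, will be retained. That would matter if the retained signal approached background. However, the wells capture a broadly representative sample of IgG, and even one percent of your input is about 10 pg of luciferase, which is readily measurable after thorough washing. The loss would mainly threaten very weak responders, who should be uncommon in this window.

I would expect your estimate to lie close to the true seroprevalence, with only the usual small errors from weak responders and sera near the cut-off. Neither the fusion nor the capture format gives good reason to expect a substantial underestimate.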